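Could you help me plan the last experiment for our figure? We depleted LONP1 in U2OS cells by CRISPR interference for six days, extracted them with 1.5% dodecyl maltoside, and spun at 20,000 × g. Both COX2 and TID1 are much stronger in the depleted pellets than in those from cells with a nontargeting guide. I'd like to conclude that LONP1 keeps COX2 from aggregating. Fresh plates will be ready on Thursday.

Run Thursday's extracts with and without sonication before the spin. COX2 is membrane-embedded and can pellet after detergent alone yet be largely freed by sonication, which could overturn your conclusion.

Halve each lysate, give one half eight 5-second pulses on ice in its detergent, and centrifuge the pairs together. Check that TID1 remains in the depleted pellets and that SOD2 and VDAC dissolve. If COX2's pelleted share still exceeds the control's, your claim has support. If COX2 alone is freed, call it detergent-insoluble but sonication-sensitive, without assuming it is folded.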